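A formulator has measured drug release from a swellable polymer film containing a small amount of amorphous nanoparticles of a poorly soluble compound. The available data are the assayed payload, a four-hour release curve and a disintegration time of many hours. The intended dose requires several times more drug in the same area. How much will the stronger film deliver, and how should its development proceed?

Start with the mass balance. If L is payload per area and f is the fraction released, the released mass per area is Q = Lf.

1. Multiply the loading by r. In the Higuchi model, excess solid maintains a fixed dissolved concentration, so Q grows roughly as √r and the fraction becomes f/√r. Assuming that Q merely stays constant gives f/r.

2. Examine what both estimates require. Each assumes that extra drug cannot make the rest less available.

3. Consider the competing rates. Amorphous nanoparticles dissolve quickly and can exceed crystalline solubility, while escape through a persistent gel is slow. More particles can therefore build enough supersaturation to trigger precipitation inside the film.

4. Follow the consequence. Precipitate draws down the dissolved concentration that drives diffusion. Q itself can fall, so f/r is no lower bound. For high-load hydroxypropyl methylcellulose films of this kind, allow for only a few percent release.

5. Since extrapolation fails, measure the target loading beside a low-loading control, and time complete disintegration. Expected concentration is C = LAf/V, using the target film's measured payload, area A, anticipated fraction and medium volume V. Choose low standards and minimal dilution accordingly.

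6. Plot both f and Q over time. An early plateau or reduced Q suggests precipitation. Compare LA/V with measured solubility to exclude saturation of the medium, then assay the spent film and examine it by X-ray diffraction.

7. If Q falls, shorten the drug's stay in the gel by changing the matrix. Faster-disintegrating hydroxypropyl or pregelatinized starch can release most of the payload. Plasticizer swaps and small additions of other polymers leave the gel largely in place and are unlikely to help. Recheck uniformity and storage crystallinity afterward.

This mechanism is inferred from narrow in vitro evidence, and changing polymers alters more than disintegration. No cutoff is established, so test intermediate loadings. Do not assume the argument covers soluble drugs, crystalline particles or fast-dissolving films.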